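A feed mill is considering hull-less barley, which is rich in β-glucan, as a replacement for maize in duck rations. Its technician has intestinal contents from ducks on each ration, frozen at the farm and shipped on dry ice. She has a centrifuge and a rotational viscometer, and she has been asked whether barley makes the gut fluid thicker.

**1. Why is the standard routine of thawing, spinning and reading inadequate here?**

It can make the rations look identical despite a large difference in thickening capacity. β-Glucan may contribute almost no viscosity after freezing, probably because it aggregates and does not redissolve on thawing.

**2. What should she do, and which values should she compare?**

She should spin the thawed, mixed contents at 12,000 × g for 10 minutes and keep half of each supernatant unheated. The remainder spends 10 minutes at 80°C, tightly capped, before mixing and cooling. She measures both halves at the same temperature and shear rate and reports both. The ration effect is heated barley minus heated maize. Maize samples need heating because heat alone can raise control viscosity about twofold.

**3. Would a large difference establish how viscous the fluid was inside the ducks?**

No, it would show thickening capacity recoverable after storage. Whether heating restores the original viscosity is unknown. She can check by measuring several fresh samples, freezing them and repeating her procedure.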